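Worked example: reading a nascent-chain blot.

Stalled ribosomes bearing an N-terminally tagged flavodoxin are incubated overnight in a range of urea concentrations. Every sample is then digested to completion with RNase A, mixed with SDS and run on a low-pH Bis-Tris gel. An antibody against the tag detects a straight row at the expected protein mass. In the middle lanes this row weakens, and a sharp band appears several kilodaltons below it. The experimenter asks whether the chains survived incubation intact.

The complete RNase A digestion before loading settles how this blot should be read. When a chain is still joined to tRNA, previous incubation in moderate urea can increase its mobility and give a false impression of cleavage. Removing the tRNA abolishes that effect. Here it has already been removed from every sample, so the lower band can be interpreted in the conventional way, as a probable proteolytic fragment. The straight full-length row also argues against gel distortion.

Because the fragment retains the N-terminal tag, the missing portion should come from the C-terminal end. Estimate the fragment's size from the markers. Then measure both bands on an exposure within the linear range, subtract background and calculate fragment/(fragment + full length). This approximates the cleaved proportion, provided that both species transfer similarly and the fragment is not degraded further.

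Confirm the interpretation by repeating the incubation with protease inhibitors or a cleaner ribosome preparation. A shorter incubation may also help. Damaged samples should not be used to estimate stability, since a truncated chain may fold differently.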